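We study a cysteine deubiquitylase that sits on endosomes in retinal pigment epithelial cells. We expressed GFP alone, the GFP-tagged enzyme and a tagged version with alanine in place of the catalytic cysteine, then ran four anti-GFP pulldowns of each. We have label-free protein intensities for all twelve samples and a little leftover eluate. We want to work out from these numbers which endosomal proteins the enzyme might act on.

Start with what produces an intensity. For a given substrate, approximately,

I = b + E × f × a,

where b is background binding, E is recovered bait, f is the fraction of bait available to bind, and a is the substrate signal retained per unit of available bait.

For signals well above background, dividing by bait abundance gives

R = log2[(I_mut/E_mut)/(I_WT/E_WT)] ≈ log2(a_mut/a_WT) + log2(f_mut/f_WT).

The first term is positive if preventing cleavage prolongs binding. Selecting only mutant-enriched proteins assumes that this term dominates. However, a Cys-to-Ala enzyme can hold free ubiquitin tightly. If that ubiquitin excludes substrate, f_mut approaches zero, the second term becomes strongly negative, and the mutant signal sinks to background. A real substrate then appears only with wild type. The sign of R therefore cannot decide who enters the list.

1. Compare wild type with GFP as a discovery test in its own right. Separately compare mutant with GFP. Start at twofold enrichment and a 5% false discovery rate, and keep hits from either test.
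2. Calculate R to describe the hits. Positive values suggest trapping, negative values suggest a need for an intact or empty active site, and values near zero exclude nothing. Keep proteins consistently seen only with wild type, even though their ratio is undefined.
3. Blot the leftover eluates for ubiquitin, retaining the 8–17 kDa region. Strong mutant-specific mono- or di-ubiquitin suggests low f_mut, so prioritise the wild-type-only binders. A high-molecular-weight smear fits trapping.
4. Confirm binding by reciprocal and endogenous immunoprecipitation.
5. Purify each ubiquitylated candidate, wash with 1 M NaCl, incubate with recombinant enzyme or tag alone, and blot for ubiquitin to test catalysis.

Plugging is an inferred explanation with thin evidence behind it, and other deubiquitylase mutants trap well. Keeping both comparisons covers either behaviour.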